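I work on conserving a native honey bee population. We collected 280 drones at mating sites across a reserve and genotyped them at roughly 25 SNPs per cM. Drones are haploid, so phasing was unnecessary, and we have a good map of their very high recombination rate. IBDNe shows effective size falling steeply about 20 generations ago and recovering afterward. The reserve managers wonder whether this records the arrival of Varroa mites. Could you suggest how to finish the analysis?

Your priority is to learn whether brothers in the sample are shaping that curve. Segments with a common ancestor under 1.5 generations ago, such as those from a shared mother, can contribute to a dip near generation 20 even when detected accurately. This is a partial explanation drawn from limited, simplified parasite simulations. Other labs' results are mixed, so you need to test it in bees.

First, build a benchmark. Simulate a population with no crash, using bee inheritance and your sample size, recombination rate and marker density. Include drones with shared mothers, and store the genealogies.

Second, call segments with hmmIBD, set for your map, and check them against the simulated truth. Missed short segments can create waves and exaggerate older sizes. Should you need different software, search a grid of marker-density thresholds until false positives and false negatives are both low and similar.

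Third, begin with a minimum near 2 cM. Increasing it to 4 cM may look like an easy repair, but brothers' long segments survive while older estimates become less certain or too low.

Fourth, use the genealogies to label true segments younger than 1.5 generations. Discard these, along with calls that overlap them in the same two drones. Fit IBDNe to the true and called sets, both intact and filtered. Marked improvement in both points to relatives, whereas distortion confined to the called sets points to detection errors.

Fifth, turn to the reserve's drones, where unknown ages prevent that exact filter. Sum each pair's shared cM and divide by total map length. Brothers should share about half. Refit after pruning at several limits, such as 0.5, 0.35 and 0.25. This approximation is unvalidated and can overstate recent size when pushed too far, so choose limits using your benchmark.

Finally, give the managers the long-term trend and explain that family sampling might account for some of the dip. Mites could have caused real losses, but you would need independent evidence, such as colony records, to date a decline or announce a recovery.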